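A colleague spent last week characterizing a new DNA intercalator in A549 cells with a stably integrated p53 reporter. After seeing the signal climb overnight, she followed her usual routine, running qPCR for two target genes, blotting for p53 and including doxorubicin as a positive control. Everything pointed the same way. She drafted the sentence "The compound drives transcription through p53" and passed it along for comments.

These signals can arise together when an intercalator displaces histones, opening reporter and endogenous promoters whether or not the accumulating p53 contributes. Doxorubicin also evicts histones, so it cannot settle the mechanism.

She should repeat both assays in matched wild-type and p53-knockout cells, adding bleomycin, which spares nucleosomes and should induce only the wild type. Losing her compound's response would support her sentence, while persistence would show a p53-independent component. Laboratories disagree about this effect, so her own cells must decide. Meanwhile, she should write that p53 dependence is untested.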